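Can a weak result mean that the treatment was too strong? When chemists label ketones in natural organic matter for mass spectrometry, the signal rises with reagent dose and then falls, for reasons unknown. An overdosed sample looks much like an underdosed one, inviting exactly the wrong correction.

When biologists warm fly larvae to switch on a replication gene, salivary gland nuclei respond more nearly in unison after 35 °C than after 37 °C. The harsher pulse probably leaves transcription recovering unevenly. Both problems are fixed by turning the treatment down.

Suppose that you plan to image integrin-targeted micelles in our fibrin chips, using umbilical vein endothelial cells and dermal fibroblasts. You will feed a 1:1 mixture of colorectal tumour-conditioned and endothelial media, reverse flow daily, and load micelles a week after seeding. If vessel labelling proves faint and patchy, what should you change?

An untitrated stimulus could lie on either side of its optimum, so faintness alone cannot tell you which way to move. Conditioned medium is your reagent or heat pulse, and accessible tumour-like vessels are your product. Unlike the ketone signal, however, integrin expression keeps rising beyond the useful dose, so it cannot guide you. At half or more, networks become too distorted for dependable flow, and you could reject good micelles that never reached their target.

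We recommend one-third conditioned medium. Give complete medium for 24 hours, then omit VEGF and FGF, since this dose works on that schedule. From 48 hours, mix 1 mL conditioned medium with 2 mL fresh medium carrying the other supplements at 1.5 times normal strength. Also pilot continued VEGF and FGF, with which some labs obtain perfusable unconditioned networks. The dose evidence covers only one line, so check with 70 kDa dextran before loading micelles, and reduce the fraction if it cannot cross.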